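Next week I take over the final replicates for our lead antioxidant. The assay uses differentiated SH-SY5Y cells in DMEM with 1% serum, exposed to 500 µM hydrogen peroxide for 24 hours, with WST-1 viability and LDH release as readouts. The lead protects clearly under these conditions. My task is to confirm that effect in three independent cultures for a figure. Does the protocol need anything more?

The medium would concern me if I were rejecting a compound. In these cells, carnosic acid comes up negative against peroxide in low-serum DMEM although it protects in Neurobasal/B27, so DMEM negatives deserve a comparison of both at equal injury. Our lead already protects in DMEM, however, so whatever hides carnosic acid isn't hiding it.

I'll use the usual controls and report 100 × (lead with peroxide − peroxide alone)/(vehicle − peroxide alone) for each readout, with confidence intervals. All three cultures go ahead in DMEM as planned.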